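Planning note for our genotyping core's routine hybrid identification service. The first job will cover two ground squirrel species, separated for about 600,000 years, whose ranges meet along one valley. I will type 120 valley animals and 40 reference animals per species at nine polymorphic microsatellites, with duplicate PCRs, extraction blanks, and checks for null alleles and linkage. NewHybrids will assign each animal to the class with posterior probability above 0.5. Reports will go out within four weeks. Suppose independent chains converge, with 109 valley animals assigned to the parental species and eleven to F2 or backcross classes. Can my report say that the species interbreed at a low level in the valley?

The claim rests on eleven of 120 animals, about 9%, so the question is whether pure animals could be misclassified at a comparable rate. Duplicate PCRs, blanks and the null allele and linkage checks make laboratory artifacts an unlikely source of that many. Convergence shows that the chains agree, but does not establish that the markers distinguish the classes.

A separation of 600,000 years might seem to guarantee that they do. Assuming two years per generation and a mutation rate of 0.0001 to 0.001, however, each lineage has undergone some 30 to 300 mutations per locus. Because microsatellites step up and down within a limited size range, the species can easily share allele lengths. The nine loci could be nearly diagnostic or broadly overlapping.

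Even with fully diagnostic loci, a first backcross carries on average only four or five foreign alleles among eighteen. With overlapping loci, its assignment may rest on one or two unusual alleles, which a pure animal can also carry. Forty reference animals provide 80 gene copies, so an allele at 2% frequency goes unseen about one time in five, and valley frequencies may differ from those of the references. A threshold of 0.5 then admits calls that are barely more likely right than wrong. The actual error rate is unknown, but a plausible 5 to 10% would produce six to twelve false hybrids, as many as the whole signal. The absence of F1s is compatible with rare interbreeding, but also with error, since misassigned parentals fall mainly into later-generation classes.

The deciding check needs only computing time and fits within four weeks. Pure and hybrid genotypes should be simulated from the reference data, allowing for uncertainty in allele frequencies, and analyzed identically to see whether the valley calls exceed the false ones in number and posterior support. Until they are shown to, the report should describe eleven animals of unresolved ancestry, because there is a substantial risk that the apparent interbreeding is classification error.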